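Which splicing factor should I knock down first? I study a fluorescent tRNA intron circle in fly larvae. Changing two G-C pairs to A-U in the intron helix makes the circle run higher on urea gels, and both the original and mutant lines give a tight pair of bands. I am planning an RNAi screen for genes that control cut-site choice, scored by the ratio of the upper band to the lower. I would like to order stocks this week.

Your original line gives two bands as well, and your mutation adds no nucleotides. Nothing here yet shows that cut-site choice varies, so the screen could end up scoring RNA shape. A small circle can retain structure in urea, run slower after substitutions, and form a doublet with only one junction sequence. The endonuclease is also thought to measure mainly from the tRNA body. I would put conformation or modification first, although how often they explain such patterns is unknown.

Before ordering, test your readout. Excise the upper and lower bands from both lines, reverse transcribe each, and amplify across the junction with divergent primers. Sequence several clones per band and align them to that line's precursor. Check whether exon bases have entered the circle or intron bases have dropped out.

If the bands have different boundaries, their ratio may be a useful score. If the junctions are identical, report no detected change in splice sites and drop this screen design, because the ratio would not measure the choice you want to study.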